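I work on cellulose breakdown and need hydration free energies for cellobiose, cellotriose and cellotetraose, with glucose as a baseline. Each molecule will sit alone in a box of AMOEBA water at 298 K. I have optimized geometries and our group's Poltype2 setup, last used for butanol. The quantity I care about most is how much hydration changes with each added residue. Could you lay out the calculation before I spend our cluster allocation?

A sugar's computed hydration free energy depends strongly on its hydroxyl oxygen quadrupoles, which help represent the lone pairs. AMOEBA workflows usually shrink these to 0.6–0.7 of their gas-phase values, a correction tuned on small alcohols. In sugars, the weakened hydrogen bonding adds up. Glucose ends up about 4–6 kcal/mol less negative than the usual experimental value, and a factor of 0.7 costs roughly 3 kcal/mol per added residue, directly biasing your increment.

1. Generate multipoles in Poltype2 with grid-based distributed multipole analysis. If you use another scheme, recheck the targets below.
2. Keep oxygen quadrupoles at 100%, and add no hydrogen scaling. This choice matters most.
3. Compare the final parameters with the unscaled multipoles, since your butanol setup may reduce them automatically. If it applied 0.7, divide every component of each affected quadrupole by 0.7.
4. Calculate ΔG(hydration) = ΔG(electrostatic, vacuum) − ΔG(electrostatic, water) − ΔG(van der Waals, water), where each term is the free energy of switching that interaction off. Take errors from three replicates, because bootstrapping understates the spread.
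5. Weight glucose 36% α and 64% β before comparing it with the customary −25.5 kcal/mol. Expect about −26 for β alone and roughly −42 for cellobiose.
6. Check other properties, because glucose's low vapor pressure makes its reference uncertain. Look for about 11 hydrogen bonds to water (donor–acceptor distance within 3.5 Å, angle above 145°), donor lifetimes around 8 ps, and finite-size-corrected diffusion near 6.6 × 10⁻¹⁰ m²/s at 0.1 mol/kg. Hydration-shell structure is too insensitive to help.

Then subtract the values for successive chain lengths to get your increments. Do not assume these parameters remain better above about 0.5 mol/kg, since full quadrupoles make the already sluggish diffusion in concentrated solutions worse.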